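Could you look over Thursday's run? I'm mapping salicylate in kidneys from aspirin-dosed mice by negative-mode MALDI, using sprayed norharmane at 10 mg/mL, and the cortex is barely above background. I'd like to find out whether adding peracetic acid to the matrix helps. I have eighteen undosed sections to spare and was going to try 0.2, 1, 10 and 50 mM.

Use 0, 2, 3.5, 5 and 7 mM instead. The benefit occupies a narrow window near 5 mM, which your series skips: expect little at 1 mM and a loss by 10 mM.

Give each level three sections, drying equal droplets of 1 mM salicylate onto them before spraying. Divide mean droplet intensity at m/z 137.02 by the plain-matrix value. Examine the coated tissue under polarized light, since stronger signal accompanies small, uniform crystals. The exact peak is uncertain, so choose an evenly coated level whose gain exceeds replicate scatter, going lower in a tie.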